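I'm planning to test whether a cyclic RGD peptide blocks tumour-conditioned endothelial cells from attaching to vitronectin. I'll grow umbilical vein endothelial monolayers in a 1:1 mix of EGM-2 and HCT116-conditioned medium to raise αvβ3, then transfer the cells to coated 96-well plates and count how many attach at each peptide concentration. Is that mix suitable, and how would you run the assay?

Your cells will be settling onto the bottom of a well, and that decides the question. A 1:1 mix is a concern for self-assembled vessels in fibrin chips, which take on exaggerated shapes and become unreliable to perfuse at that strength. Nothing in your assay passes through a vessel. In plates, αvβ3 increases with the conditioned fraction, so one-half is a sensible choice.

1. Grow HCT116 cells for five days from roughly a million cells in 20 mL of DMEM containing 10% serum. Clear the medium by centrifugation and sterile-filter it.

2. Feed your monolayers the 1:1 mix. Give comparison cultures the same proportion of cell-free DMEM and serum, with matching supplements and exposure time.

3. Coat the assay wells with vitronectin, rinse them and block with bovine serum albumin. Include albumin-only wells to measure background attachment.

4. Lift the cells gently and resuspend them in serum-free buffer containing calcium and magnesium, since integrins need divalent cations. Check viability, and stain a sample to confirm the rise in αvβ3.

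5. Preincubate equal numbers of cells with a dilution series of the peptide, an inactive control peptide or vehicle.

6. Add them to replicate wells and allow about an hour at 37 °C for attachment. Wash every well in the same way, then fix, stain and count the remaining cells.

7. Subtract the albumin-only count from each value and divide by the similarly corrected vehicle count. Plot this fraction against peptide concentration, separately for conditioned and comparison cells.

8. Repeat with independently grown cultures before estimating the concentration that halves attachment.

Keep your 1:1 mix and run the assay as you intended.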